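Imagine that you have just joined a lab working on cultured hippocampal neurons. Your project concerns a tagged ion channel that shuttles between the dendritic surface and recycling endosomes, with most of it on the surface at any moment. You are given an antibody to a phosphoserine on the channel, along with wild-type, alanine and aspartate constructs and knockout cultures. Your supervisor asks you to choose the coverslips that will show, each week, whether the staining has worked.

A phosphosite antibody sees only the modified fraction of a protein, and that fraction need not be where most of the protein is. If your channel is phosphorylated as it leaves the surface and dephosphorylated soon afterward, untreated wild type will look blank even with flawless staining. That makes it a risky positive control.

You have two better candidates. One is wild type with recycling blocked, so that the fleeting internal pool builds up. Check with the tag that your treatment really traps the channel. The other is the aspartate construct, whose epitope survives phosphatases. Many antibodies ignore aspartate, so first blot it beside wild-type, phosphatase-treated and alanine proteins. You want the mimic recognized and the last two weak or blank.

Apply the same block to alanine and knockout cultures, making sure no relative supplies the epitope. Score surface and interior separately, and set cutoffs over independent runs. If the controls bear this out, a good week means that the mimic follows its tag and only wild type gains tag-associated internal signal upon trapping.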